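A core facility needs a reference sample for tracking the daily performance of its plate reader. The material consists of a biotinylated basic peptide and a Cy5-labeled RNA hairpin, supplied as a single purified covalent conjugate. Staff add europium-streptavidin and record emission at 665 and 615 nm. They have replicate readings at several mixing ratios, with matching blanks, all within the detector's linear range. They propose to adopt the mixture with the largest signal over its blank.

The choice follows from where the light originates. Europium emits at 615 nm and transfers energy to nearby Cy5, which is read at 665 nm. Thus R = I₆₆₅/I₆₁₅ reports proximity, whatever produces it.

For separate binding partners, we can write approximately R = B + S + N, where B is background, S is site-specific signal and N is nonspecific signal. A site-specific inhibitor removes at most the fraction S/(S + N) of the net signal. Streptavidin detection can make N dominant with a basic peptide and RNA, so inhibitor screens must choose formats using mutants and competitors.

Here, however, the partners are covalently joined, and the sample only monitors an instrument. There is no binding site whose occupancy must be inferred, so all reproducible transfer, T, is useful and R = B + T.

The facility can therefore proceed as proposed. Calculate T = mean(sample) − mean(blank) and its relative noise, √(SD²sample + SD²blank)/T. At comparable scatter, the largest T gives the most precise reference. Adopt that mixture, fix the incubation time and reader settings, and chart both channels and R daily.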